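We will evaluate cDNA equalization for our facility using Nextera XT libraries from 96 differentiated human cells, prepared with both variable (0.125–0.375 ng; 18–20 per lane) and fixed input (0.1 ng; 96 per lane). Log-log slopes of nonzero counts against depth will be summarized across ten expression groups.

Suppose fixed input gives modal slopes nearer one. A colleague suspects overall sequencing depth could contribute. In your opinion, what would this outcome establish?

If crediting equalization proved wrong despite good library QC, the unseen step would most plausibly be lane allocation, since fixed-input cells receive roughly one fifth as many reads. The question is whether shallower sequencing could move slopes toward one.

For well-expressed genes, fivefold thinning mainly changes the intercept of a log-log fit. For weak genes, nonzero counts accumulate at the floor of one read, flattening slopes toward zero. Lower depth should therefore leave slopes unchanged or reduce them. It could mimic improvement where variable-input slopes exceed one, but only for genes near that floor. It is unlikely to explain slopes rising toward one, or improvement in the highly expressed groups.

The outcome would therefore support a real benefit of the fixed-input protocol in making counts more proportional to depth in these cells, with the depth difference more likely to hide that benefit than create it. The conclusion applies to the protocol as run, including its lower cDNA input. Downsampling the variable-input reads about fivefold, preserving relative depths among cells, and refitting the same gene groups would address the colleague's question without further sequencing.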